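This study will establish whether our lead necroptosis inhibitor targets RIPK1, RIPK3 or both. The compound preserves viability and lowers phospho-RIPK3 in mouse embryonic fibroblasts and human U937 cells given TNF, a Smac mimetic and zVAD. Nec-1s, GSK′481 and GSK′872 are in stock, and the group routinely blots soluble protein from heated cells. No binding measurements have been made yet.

Base the RIPK3 decision on recombinant mouse and human kinase domains, and obtain these first, along with their RIPK1 counterparts. GSK′872 stabilizes and inhibits purified RIPK3. In a cellular thermal shift assay (CETSA), however, its curve is expected to overlap with vehicle in both species, even at 20 µM. Relying on that assay could make a dual inhibitor appear RIPK1-selective.

1. Mix 6–12 µg of kinase domain with SYPRO Orange in 25 µl. Test the lead in threefold dilutions from 30 µM, alongside vehicle and reference inhibitors, using 30 µM GSK′872 for RIPK3. Heat from 25 to 80 °C at 1 °C per minute.

2. Discard points beyond each fluorescence peak and obtain the melting temperature, Tm, from a Boltzmann fit. Subtract vehicle and fit ΔTm = ΔTmax × C/(K + C), with C as concentration. Report K as an apparent affinity, since it can exceed the enzymatic IC50 more than tenfold.

3. Confirm by ADP detection after four hours with 10 µM ATP and either 10 nM RIPK3 or 200 nM RIPK1. Let 1 µM GSK′872 define full RIPK3 inhibition.

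4. Assess cellular RIPK1 engagement by CETSA. Treat at 20 µM for one hour and heat for three minutes across 44–52 °C. The controls are Nec-1s for mouse and GSK′481 for human.

5. If RIPK3 is also blotted, begin at 49–57 °C for mouse or 45–53 °C for human, then recenter on vehicle. Pursue any reproducible shift, and record its absence as uninformative. Evidence for the reference's missing shift covers few cell types, so these blots can also check it locally.

6. Accept negatives only where the positive control responded. Report RIPK3 kinase-domain targeting as unlikely if the lead neither stabilizes nor inhibits it while GSK′872 does both. Exclude phospho-RIPK3 loss from this decision, because upstream RIPK1 inhibition also produces it.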